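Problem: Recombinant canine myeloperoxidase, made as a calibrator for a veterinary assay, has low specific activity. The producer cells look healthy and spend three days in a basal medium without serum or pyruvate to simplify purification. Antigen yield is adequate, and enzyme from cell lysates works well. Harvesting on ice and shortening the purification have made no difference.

The telling detail is the three days spent without peroxide scavengers. Cells release hydrogen peroxide, and medium forms more under light. This can permanently inactivate secreted myeloperoxidase long before it reaches the ice bucket, while antigen yield looks normal.

1. Protect the next batch as it is secreted. Use complete medium with catalase, keep the flasks dark, and exchange the medium every 24 hours.
2. Test doses around 0.5 µM and select one on the specific activity plateau. Run producers without catalase and untransfected cells with it.
3. Supplement harvests with 50 nM catalase and 1 mM PMSF, clarify, and store at −80°C.
4. Immobilize the enzyme with an antibody that recognizes the canine protein, and wash before TMB development. Residual catalase competes for peroxide, and serum also interferes.
5. Determine antigen in separate wells, using the same purified standard for both measurements. Report 100 × active enzyme / total enzyme.

The evidence for rescue covers few cell lines, so confirm that your protected material outperforms the untreated control and approaches the standard. Expect no improvement in lysates.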